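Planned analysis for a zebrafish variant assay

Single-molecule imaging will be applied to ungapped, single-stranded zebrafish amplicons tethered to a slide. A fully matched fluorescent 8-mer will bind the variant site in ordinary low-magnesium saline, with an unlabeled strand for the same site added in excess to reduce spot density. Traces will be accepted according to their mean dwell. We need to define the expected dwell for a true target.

We will test whether probe-only dwells carry over. Matched competitor can shorten measured dwells of partly degenerate probes, without a designed toehold, in eight-nucleotide gaps in crowded, high-magnesium buffer. That evidence is limited, varies between labs and does not cover our probe, target or saline, so we presume neither outcome.

We will record dwells and total binding without competitor, then with matched and single-mismatch competitors, including the working concentration. Unchanged dwells will justify the probe-only reference. If they fall, acceptance will be based on the dwell at working concentration.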